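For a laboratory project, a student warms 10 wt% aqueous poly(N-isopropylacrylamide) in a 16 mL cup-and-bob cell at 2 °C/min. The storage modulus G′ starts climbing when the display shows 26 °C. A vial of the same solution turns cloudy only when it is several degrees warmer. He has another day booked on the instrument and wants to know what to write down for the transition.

**Must the true onset lie below 26 °C because the sample lags?**

No. Rapid heating can also give low readings, plausibly because the sensor trails the liquid.

**How should he find out?**

He should heat fresh portions at several rates spanning 0.2–2 °C/min and keep the value where slower heating changes nothing. Findings differ across labs, so he should also check his offset with a submerged thermocouple.

**Is that value the gel point?**

He should record it as a pre-gel onset, which can precede both gelation and clouding. Gelation requires frequency-independent tan δ.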